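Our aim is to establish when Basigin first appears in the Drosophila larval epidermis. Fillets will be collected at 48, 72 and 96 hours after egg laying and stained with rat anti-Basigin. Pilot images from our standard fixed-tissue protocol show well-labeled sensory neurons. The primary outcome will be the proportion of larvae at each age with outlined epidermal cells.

Only fillets exposed to primary antibody while unfixed will enter the analysis. Prior fixation can make epidermis falsely negative despite strong neuronal labeling, so neurons cannot certify a negative at any age.

We will apply antibody in detergent-free saline (initially 1:100) for 15 minutes at room temperature, rinse, and only then fix. Tween-20 will replace Triton X-100 downstream, following this antibody's reported requirement. Each batch must include late larvae with visible epidermal borders. Because support for the method is qualitative, apparent onset will be cross-checked in a Basigin GFP trap.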